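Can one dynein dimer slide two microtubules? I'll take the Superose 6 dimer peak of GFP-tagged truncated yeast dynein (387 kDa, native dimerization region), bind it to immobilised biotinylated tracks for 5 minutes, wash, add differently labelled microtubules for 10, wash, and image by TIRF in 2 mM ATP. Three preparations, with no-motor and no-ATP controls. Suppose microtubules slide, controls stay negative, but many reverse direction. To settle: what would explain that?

I'll start with the geometry. A dimer can bridge two microtubules by placing one head on each, with both heads stepping towards their respective minus ends. Suppose the track's minus end points left. Stepping along the track carries the upper microtubule left. If that microtubule is antiparallel, stepping along it also pushes it left, so the heads cooperate and sliding should be persistent. If it is parallel, the second head pushes it right. The two contributions then compete, and fluctuations in stepping and attachment can produce stalls and reversals without dynein ever becoming plus-end directed.

Could aggregates be doing the bridging instead? A few could matter, since they would hold two microtubules well. But I'm starting from the size-exclusion dimer peak, which should remove large aggregates, and washing away unbound motor. Oligomers would have to re-form or persist often enough to explain many events across three preparations. That seems unlikely, and clustering wouldn't itself explain reversal, because clusters obey the same polarity rules. GFP brightness and bleaching steps in the overlaps would check this directly.

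I also wonder about the tracks. A microtubule moving onto an oppositely oriented track, or along a mixed-polarity bundle, could change its behaviour. That should be confined to junctions or unusually bright tracks, so sparse single tracks would largely exclude it.

My likeliest explanation is therefore a tug-of-war between dynein heads bridging parallel microtubules, which is compatible with sliding by ordinary dimers. I'd polarity-mark both sets, expecting sustained sliding in antiparallel pairs and short back-and-forth movements in parallel ones. The negative controls support a need for motor and ATP, though an overlap may contain several dimers. To claim that one suffices, I'd dilute the motor until a sliding overlap contains a single spot with dimer brightness and no more than two bleaching steps.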